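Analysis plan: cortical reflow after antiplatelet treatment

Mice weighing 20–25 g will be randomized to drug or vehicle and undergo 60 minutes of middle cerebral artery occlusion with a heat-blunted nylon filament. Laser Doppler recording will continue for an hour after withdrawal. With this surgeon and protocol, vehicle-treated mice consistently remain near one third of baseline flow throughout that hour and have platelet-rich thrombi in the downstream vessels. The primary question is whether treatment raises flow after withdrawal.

The usual approach compares drug with vehicle using bare nylon, which can hide a benefit when withdrawal alone restores most flow. That circumstance calls for coating the filament with collagen to promote lasting thrombosis. Our controls, however, already have a reproducible thrombotic deficit, leaving ample room for improvement. We will therefore keep the existing filaments. Flow will be calculated as 100 × signal / preocclusion baseline, averaged over the hour after withdrawal for each mouse, and reported as a group difference with its confidence interval. Failed occlusions and perforations will be excluded, but poor reflow alone will not.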